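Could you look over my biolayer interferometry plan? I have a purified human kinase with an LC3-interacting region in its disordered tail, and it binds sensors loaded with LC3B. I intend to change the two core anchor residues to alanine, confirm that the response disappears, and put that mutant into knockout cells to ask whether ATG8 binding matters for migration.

Also make a deletion spanning the core and C-terminal flank, about −1 through +8 from the aromatic residue. Run wild type and both mutants against LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2 at matched sensor loading. Two alanines can remove LC3B binding while leaving enough other interactions for normal migration. Call neither mutant binding-deficient until every interaction seen with wild type is strongly weakened, then compare both in cells. Those boundaries have limited support, so trust your panel, and favor the substitution if it passes.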